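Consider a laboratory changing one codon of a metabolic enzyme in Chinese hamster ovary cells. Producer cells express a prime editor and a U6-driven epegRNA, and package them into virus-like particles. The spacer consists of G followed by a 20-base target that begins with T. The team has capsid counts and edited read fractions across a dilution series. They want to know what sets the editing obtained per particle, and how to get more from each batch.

In a simple model, a cell receives N particles, each holding L guide-loaded editors. Each editor converts a target at rate k during a lifetime t. The edited fraction is approximately E = Emax × (1 − exp(−NLkt)).

At low doses, E is proportional to NLkt. Nothing replenishes the cargo, so any reduction in L or k passes directly into the result. The weakly binding epegRNA tends to limit L. A prepended G, though intended to boost transcription, probably lowers L further and may lower k by slowing target opening. At some targets the combined cost is about three- to fivefold.

It follows that the team should remove the overhang before raising N. They should use the native 20-mer starting with T, and ideally also G plus positions 2–20, checking that cloning adds no base.

The model cannot rank those designs, and the evidence spans few targets. They should therefore prepare both alongside the original, match N across replicated dilutions, and sequence around day three. E is indel-free correct reads over all aligned reads. Since all curves converge at Emax, only unsaturated doses reveal the better spacer.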